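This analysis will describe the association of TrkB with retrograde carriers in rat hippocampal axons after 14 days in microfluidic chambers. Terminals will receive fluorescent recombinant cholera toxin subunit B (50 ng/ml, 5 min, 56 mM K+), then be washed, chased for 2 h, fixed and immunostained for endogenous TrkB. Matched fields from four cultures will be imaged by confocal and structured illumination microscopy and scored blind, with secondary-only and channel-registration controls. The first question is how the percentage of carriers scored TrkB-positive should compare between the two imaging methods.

I start with what each microscope will count as overlap. Confocal resolves roughly 250 nm laterally and 600–800 nm axially, and structured illumination roughly halves both. Many carriers are only about 50–200 nm across, and they travel in thin axons that bundle together in the microchannels. TrkB also sits on the axonal surface and in other vesicles, so confocal will sometimes merge a carrier with receptor that is merely nearby. Structured illumination should separate some of those pairs while keeping most true associations.

I wonder whether the tracer could change the amount of TrkB, since the B subunit binds GM1, which can influence Trk signalling. But recombinant B subunit lacks the catalytic subunit that raises cAMP, and 50 ng/ml is only about 1 nM pentamer, applied for five minutes. A substantial change in receptor abundance within two hours seems unlikely. Even if it happened, both microscopes would see the same fixed receptor population, so it could shift the percentages but would hardly reverse their order.

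I also consider whether structured illumination could lose dim TrkB puncta through bleaching or reconstruction, or split one confocal spot into several carriers. Losing puncta would exaggerate the drop, so I would check the raw images and vary the acquisition order. Splitting could raise the percentage only if the newly resolved carriers were disproportionately TrkB-positive, enough to outweigh the lost chance overlaps, and I have no particular reason to expect that.

I therefore expect a lower percentage of TrkB-positive carriers by structured illumination than by confocal, with a real positive subset remaining. The size of the gap will depend on crowding and the scoring rule. I would read it mainly as confocal overcounting close neighbours, and treat the structured illumination figure as the better estimate of association, although even that cannot prove that the two labels share a membrane.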